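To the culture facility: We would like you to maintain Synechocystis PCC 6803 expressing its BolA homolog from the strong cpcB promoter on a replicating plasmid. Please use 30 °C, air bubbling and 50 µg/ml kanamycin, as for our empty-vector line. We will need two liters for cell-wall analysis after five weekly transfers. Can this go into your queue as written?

We would like to revisit one setting, the selection inherited from a line with no insert. If a plasmid's product is harmful in excess, a high drug dose can kill resistant cells, probably by favoring those with more copies and hence more product.

Your shape regulator could behave this way, and the culture might lyse before harvest. We don't know its threshold in Synechocystis. In wild-type Fremyella diplosiphon, however, BolA overexpression cuts the sustainable kanamycin dose from 50 to about 3.5 µg/ml.

You may likewise need a tenth of your dose or less. We propose starting near 3.3 µg/ml while testing twofold steps from 50 to 1.6, alongside plasmid-free cells. Since first-passage growth can overstate the limit about fourfold, we will check for blue supernatant through several subcultures. Once you confirm the plasmid and elevated protein at a dose that stays free of lysis, we will grow your two liters and the control at that concentration.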